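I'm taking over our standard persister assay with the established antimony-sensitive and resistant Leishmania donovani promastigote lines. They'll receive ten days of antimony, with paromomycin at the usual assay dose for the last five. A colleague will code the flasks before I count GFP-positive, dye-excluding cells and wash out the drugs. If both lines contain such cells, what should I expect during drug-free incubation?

My expectations could bias the scoring, but the coding takes care of that.

More interesting is that I'm forecasting an ability from an appearance. That overpredicts when some further requirement fails unseen, as when a bacterial gene remains in frame but one added amino acid inexplicably disables its enzyme. With bortezomib after antimony, this really happens: sensitive cells look alive yet their cultures mostly don't regrow, while worse-looking resistant cultures do.

For that to mislead me, though, the treatment must leave stained cultures unable to recover, and this depends on the drug. Mine is paromomycin, after which both lines reliably regrow in this assay. The evidence is modest, but it concerns these lines and this sequence.

So I expect both to come back. I'll set up the normal replicates, stain, wash, and look weekly for motile, multiplying cells as usual.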